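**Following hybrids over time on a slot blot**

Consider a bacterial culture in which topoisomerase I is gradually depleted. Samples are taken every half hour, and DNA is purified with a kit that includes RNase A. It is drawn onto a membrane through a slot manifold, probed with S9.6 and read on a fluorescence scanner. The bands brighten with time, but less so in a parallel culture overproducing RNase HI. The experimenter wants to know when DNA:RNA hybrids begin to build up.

A scanner measures bound antibody, and this antibody binds double-stranded RNA only five or six times more weakly than hybrids. Folded RNA can outlast RNase A, and it may accumulate as R-loops disturb transcription. That mechanism is unproven, but neither a rising curve nor its suppression by RNase HI tells you which molecule is present. Subtracting time zero also fails, because the contaminant can change during the experiment.

Each time point therefore needs its own pair of digests. Keep RNase A low and constant during purification, as it can damage hybrids. Incubate two 300 ng portions for three hours at 37°C in RNase III buffer, one with 2 units of RNase III to destroy duplex RNA, and the other with the same plus RNase H. Recover both by phenol/chloroform extraction and ethanol precipitation, then load equal amounts on a single membrane.

Plot the first band minus the second against time. The second should almost vanish; otherwise, digest longer. The curve is semiquantitative, and early, short-lived hybrids may escape detection.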